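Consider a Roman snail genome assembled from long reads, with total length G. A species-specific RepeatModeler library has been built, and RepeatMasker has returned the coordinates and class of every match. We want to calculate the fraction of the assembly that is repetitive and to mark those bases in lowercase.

Repeats accumulate in two main ways. Transposition scatters copies, while replication slippage and unequal crossing over expand adjacent copies into arrays. Long reads can preserve both kinds.

Let R be the positions RepeatMasker reports. Its library mainly represents scattered copies, and its tandem search handles short units. Arrays of longer units can therefore lie outside R, making |R|/G too small.

Finding them requires a search for periodicity itself. Hardmask the interspersed positions in a copy, since they are already counted, and run Tandem Repeats Finder. An array with period p can also match at 2p, so merge the hits into a set T. It follows that

repeat fraction = |R ∪ T| / G.

The positions to softmask in the original are likewise R ∪ T. The shortfall, (|R ∪ T| − |R|)/G, cannot be deduced from R. It can reach tens of percentage points, though its typical size is not established.

Finally, relabeling a family changes class percentages without changing coverage. Equal interspersed totals therefore do not imply equal breakdowns, so report ranges across independent pipelines.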